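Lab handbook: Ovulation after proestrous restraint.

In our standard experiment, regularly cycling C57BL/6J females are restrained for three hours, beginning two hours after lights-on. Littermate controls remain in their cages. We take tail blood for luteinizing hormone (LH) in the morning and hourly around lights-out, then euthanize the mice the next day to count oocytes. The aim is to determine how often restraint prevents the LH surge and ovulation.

1. Search the entire oviduct whenever its ampulla is unswollen or empty. Tease it open with fine needles, and record oocyte position, number and any tissue damage. Some stressed mice with flat evening LH apparently ovulate early, and their oocytes have moved on by morning. Stopping at the ampulla overstates blockade.

2. To make that search possible, remove both oviducts with the ovary and a stub of uterus attached. Do this 16 to 17 hours after the expected LH peak, and verify the timing by finding cumulus-enclosed oocytes in swollen control ampullae.

3. Work in buffered saline under the dissecting microscope. Puncture swollen ampullae to release their oocytes for counting.

4. Classify by location, because it reflects time since release. Oocytes in the ampulla indicate roughly normal timing, while those beyond it suggest early ovulation. Two thoroughly searched, empty ducts mean none was detected, though it might have occurred later. Early cases appear to be a variable minority, but evidence is limited, so track our own rate.

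5. Call a surge when LH exceeds our assay's proestrous morning mean plus three standard deviations. Tabulate this against ovulation class, because the two can disagree. Do not break ties with an estrous smear, which only shows estradiol exposure.

6. If only ampullae were opened, report negative findings as no surge in the sampling window and no ampullary oocytes. Normally timed ovulation was disrupted, but it could have been early, late or blocked. Check saved ovaries for fresh corpora lutea.

7. Confirm suspected early ovulation by collecting another cohort sooner. Its trigger is unknown, and position does not establish an early surge. To investigate, bleed stressed and control mice equally from restraint onset, initially every 15 minutes, since LH has a half-life near 20 minutes. A gonadotropin-releasing hormone antagonist tests gonadotropin dependence only if the accompanying stressed mice given vehicle ovulate early.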